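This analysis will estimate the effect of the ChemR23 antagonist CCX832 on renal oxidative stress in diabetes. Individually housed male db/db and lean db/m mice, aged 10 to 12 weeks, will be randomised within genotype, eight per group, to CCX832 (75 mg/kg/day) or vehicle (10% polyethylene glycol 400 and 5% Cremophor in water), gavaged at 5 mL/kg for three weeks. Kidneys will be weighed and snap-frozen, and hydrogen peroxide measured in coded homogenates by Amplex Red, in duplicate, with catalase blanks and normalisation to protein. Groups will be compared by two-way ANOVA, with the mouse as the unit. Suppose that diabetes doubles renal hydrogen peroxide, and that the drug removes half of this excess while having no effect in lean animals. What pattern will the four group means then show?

The vehicle is worth sizing up first, since polyethylene glycol and Cremophor can affect the gut and kidney at high exposure. Your mice receive roughly 0.55 g/kg of PEG 400 and 0.25 g/kg of Cremophor daily, in about 0.13 mL for a 25 g lean mouse or 0.23 mL for a 45 g diabetic one. These are modest oral doses. PEG injury generally takes several grams per kilogram, Cremophor is poorly absorbed, and the fluid is small beside the several millilitres drunk daily. All four groups also receive it, so a shared shift would leave the differences intact. Distorting the pattern would take a sizeable interaction with genotype or drug, which is unlikely at these doses.

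Peroxide also turns over far faster than kidneys can be processed, so Amplex Red reports the homogenate's balance of production and removal. That limits claims about absolute concentrations in vivo, but matched handling and catalase blanks support a relative comparison.

Setting lean vehicle to 1, expect about 1.0 for lean vehicle, 1.0 for lean CCX832, 2.0 for diabetic vehicle and 1.5 for diabetic CCX832. The drug lowers the diabetic mean by 25%, and its selectivity appears as a genotype-by-treatment interaction of 0.5 units.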